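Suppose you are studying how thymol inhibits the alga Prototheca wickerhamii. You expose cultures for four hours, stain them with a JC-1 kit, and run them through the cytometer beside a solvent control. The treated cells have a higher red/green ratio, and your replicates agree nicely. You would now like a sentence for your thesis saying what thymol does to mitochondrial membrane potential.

In this species, even CCCP, an uncoupler that should collapse the potential, can raise the ratio. So hold back the word "hyperpolarization." The evidence is limited to one strain and protocol, so check your own cells. Stain solvent, CCCP and thymol samples together, and read CCCP first. A clear fall provisionally supports the textbook reading. If that control rises, stays flat or is missing, report the increased ratio as a possible mitochondrial perturbation of unknown direction. Don't flip the scale, either, because the dye may not be following potential at all.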